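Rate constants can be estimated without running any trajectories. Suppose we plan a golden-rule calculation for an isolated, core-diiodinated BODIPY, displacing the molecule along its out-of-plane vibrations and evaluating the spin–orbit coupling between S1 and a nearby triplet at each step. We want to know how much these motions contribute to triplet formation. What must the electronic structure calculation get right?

Ordinarily one selects a functional on the bright singlets, but this leaves the source of the coupling untested.

The golden rule gives k = (2π/ħ)|V|²ρ, where V is the coupling and ρ is the vibrationally weighted density of final states. Between planar (π,π*) states, V is small. Distortion mixes in iodine (n,π*) and C–I σ* states, which couple strongly. Schematically,

V ≈ V₀ + Σⱼ λⱼQHⱼ/Δⱼ,

where V₀ is the planar coupling, Q the displacement, λⱼ the vibronic coupling to iodine state j, Hⱼ that state's spin–orbit coupling to the partner state, and Δⱼ the gap between the mixing states.

Thus the iodine states' energies enter even if they are never populated. In core-iodinated BODIPYs, B3LYP fits the bright singlets yet puts the charge-transfer (n,π*) states over 1 eV too low, corrupting those denominators.

It follows that we should compare ten excited singlets and ten triplets with ADC(2), matched by character. M06-2X or Tamm–Dancoff BHLYP largely repairs the energies, although better rates are not established. We will scan with M06-2X and retain both kinds of iodine state in the sum.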